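It seems safe to a plant biologist to assume that a drug mixed into agar works all week. Rapamycin, however, can lose its grip on root growth within a couple of days, possibly by precipitating. The roots pick up speed, and their final length disguises the setback. Temporary effects look small when judged late.

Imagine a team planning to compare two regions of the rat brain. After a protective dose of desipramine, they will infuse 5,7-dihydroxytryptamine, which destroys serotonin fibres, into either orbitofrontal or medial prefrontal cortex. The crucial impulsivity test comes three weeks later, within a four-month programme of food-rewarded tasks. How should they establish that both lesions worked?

Once again, the work continues long after the intervention, giving recovery time to conceal it. Serotonin loss is the setback here, and an assay of the final brains is the end-of-week ruler. It would understate both lesions.

It would also do so unequally, which no seedling could tell us. Both regions lose roughly 80 to 90% of their serotonin at three weeks, but after three months orbitofrontal levels can be normal while medial prefrontal levels remain low. The team should expect one lesion to look like a failure by then. For each region, they need a separate set of identically treated rats and sham controls, collected at three weeks. With a standard deviation of 30 percentage points, about four per group, plus reserves, should detect that early deficit.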